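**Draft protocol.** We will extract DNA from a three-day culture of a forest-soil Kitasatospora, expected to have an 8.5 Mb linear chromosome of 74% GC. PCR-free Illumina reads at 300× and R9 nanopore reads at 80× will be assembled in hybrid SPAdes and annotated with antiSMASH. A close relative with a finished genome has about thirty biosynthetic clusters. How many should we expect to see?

**Comments.** This count depends on one detection process responding to many different sequences. Such processes often have consistent weak spots, so something fully present barely registers. In probe-based RNA counting, for example, probes aimed at the same transcript can differ a hundredfold in signal, possibly because they bind or join unequally.

Here the weak spots would probably be regions that yield few Illumina reads. SPAdes makes its graph from short reads, so gaps can survive ample nanopore coverage. Your count may fall below the true one, and the shortfall would resemble gene loss.

At this GC content a hybrid can drop whole clusters, and even a tenth of the genome. The evidence is thin and labs disagree, so measure the loss before interpreting any count:

1. Assemble the long reads alone in Canu, and polish with short reads in Pilon.
2. Align this to the hybrid, discounting contaminants and duplicated ends. Look for extra regions with normal nanopore depth but little Illumina depth.
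3. Annotate both, match clusters by nucleotide sequence, and flag split clusters.
4. Map raw long reads to the relative, and write "absent" only where they agree with the long-read assembly.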